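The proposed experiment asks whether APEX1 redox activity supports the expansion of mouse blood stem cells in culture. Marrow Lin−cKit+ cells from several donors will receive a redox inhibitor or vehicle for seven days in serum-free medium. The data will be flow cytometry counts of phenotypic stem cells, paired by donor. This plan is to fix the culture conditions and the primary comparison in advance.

Cultures will use polyvinyl alcohol (PVA) medium, in which these inhibitors reduce stem cell yield by roughly half. StemSpan SFEM, an obvious serum-free choice, gives no detectable defect even at increased doses and would wrongly suggest that the activity is dispensable.

Cells will be plated on fibronectin at 100,000 per ml under 5% oxygen. About 65% of the medium will be exchanged every two to three days, with inhibitor maintained. E3330 will be titrated around 5 µM to an effective dose with minimal toxicity, and APX2009, starting at 2 µM, will provide confirmation.

Absolute Lin−Sca-1+cKit+CD150+CD48− numbers will be recorded on days 3 and 7, because their share of the culture can grow as their number shrinks. Each donor will contribute R = inhibitor count / vehicle count. The primary analysis will test mean day 7 log(R) against zero.

Any negative result obtained in SFEM will be repeated in PVA before interpretation. If both inhibitors lower yield in PVA, the study will conclude that APEX1 redox activity supports expansion there.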